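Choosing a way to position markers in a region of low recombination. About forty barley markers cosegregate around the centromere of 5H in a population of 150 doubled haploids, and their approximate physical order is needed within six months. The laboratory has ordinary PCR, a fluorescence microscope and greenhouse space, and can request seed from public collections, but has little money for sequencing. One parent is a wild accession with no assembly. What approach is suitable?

Place the markers on existing assemblies, then check them by PCR on deletion lines. Neither step needs recombination or new sequencing.

1. Request seed now of the wheat-barley 5H dissection lines (try NBRP-Wheat in Japan), the 5H whole-chromosome and telosomic additions, and their parents, Chinese Spring and Betzes.
2. BLAST marker or primer sequences against Morex V3 and several barley pangenome assemblies, including wild accessions. Keep unique hits and flag disagreements in order.
3. Score markers that amplify from Betzes but not wheat across the lines, with an internal PCR control. Call a marker proximal to a breakpoint only if lines with smaller terminal deletions also carry it, since a line can retain a hidden distal fragment. Expect several markers per bin, ordered within it by the assemblies.

Your wild parent could still carry an inversion. If that matters, try FISH on both parents with three well-spaced single-copy probes, allowing a few months for optimisation.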